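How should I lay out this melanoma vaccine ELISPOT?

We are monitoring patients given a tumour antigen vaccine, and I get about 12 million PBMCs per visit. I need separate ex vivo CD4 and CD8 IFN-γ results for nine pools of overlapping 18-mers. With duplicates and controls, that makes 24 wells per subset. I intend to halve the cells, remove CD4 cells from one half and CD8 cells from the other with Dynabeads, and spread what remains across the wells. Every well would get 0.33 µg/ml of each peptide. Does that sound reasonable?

You could end up calling real CD8 responders negative. CD8 responses to 18-mers weaken below about 3 µg/ml and can disappear at your dose. Each well would also represent just 250,000 starting PBMCs, because half of each subset goes out with the beads.

Do one anti-CD8 separation and plate both fractions. With enough peptide, CD8 cells still on their beads give about as many spots as CD4-depleted PBMCs. They need no added antigen-presenting cells, probably because they present peptide to each other.

1. Suspend your 12 million PBMCs in 2 ml of PBS with 2% serum.
2. Add five to ten washed anti-CD8 Dynabeads per expected CD8 cell, and rock for 20 minutes at 4°C.
3. Apply the magnet, collect the unbound cells, clear them on the magnet again and pellet them. This is your CD4 fraction.
4. Wash the bound cells twice, leaving the beads on. This is your CD8 fraction.
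5. Resuspend each in 1 ml of medium per 5 million starting PBMCs, here 2.4 ml. At 100 µl per well, each fills 24 wells, with none to spare.
6. Add each peptide to a final **3.3 µg/ml for CD8** and **0.33 µg/ml for CD4**.
7. Incubate for 24 hours and report spots per 500,000 starting PBMCs.

Do not capture the CD4 cells instead, or give them the high dose. Either may cost about two thirds of their spots. Those estimates rest on little evidence, so titrate both fractions in a few responders with matched DMSO.

Before using patient visits, check by flow cytometry that CD8 depletion exceeds 95%, and compare bound CD8 cells with CD4-depleted PBMCs from equal starting numbers. Include weak responders, since sensitivity near the detection limit is uncertain. A common viral CD8 epitope pool makes a useful control, although some donors will not recognize it.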